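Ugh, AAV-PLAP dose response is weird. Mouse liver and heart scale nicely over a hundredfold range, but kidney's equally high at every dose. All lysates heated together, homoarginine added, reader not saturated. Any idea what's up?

A signal that ignores a hundredfold dose range is most likely endogenous background. Mouse kidney can keep enough of its own alkaline phosphatase activity to swamp modest PLAP expression despite an hour at 65 °C and homoarginine, even when the same treatment works for liver and heart.

Run several uninjected or vehicle-treated kidneys beside your lowest and highest doses, neat and at 1:10 and 1:100, and read kinetically. Include wells without substrate to catch signal from the lysate itself.

If uninjected kidney is just as high, it's background, and more heat or homoarginine may not clear it. You can try 1 mM levamisole, carrying a positive liver along to confirm that PLAP survives. Subtracting a large, variable background won't reveal weak expression, so if it stays high, exclude the kidney activity values and say why. Judge kidney by stained sections or RT-qPCR instead.

If uninjected kidney is low and the doses separate on dilution, you were exhausting the substrate, which can happen without saturating the reader. Use initial rates from diluted samples.

A real expression plateau is least likely. Check it with PLAP RT-qPCR, including a no-RT control for vector DNA.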